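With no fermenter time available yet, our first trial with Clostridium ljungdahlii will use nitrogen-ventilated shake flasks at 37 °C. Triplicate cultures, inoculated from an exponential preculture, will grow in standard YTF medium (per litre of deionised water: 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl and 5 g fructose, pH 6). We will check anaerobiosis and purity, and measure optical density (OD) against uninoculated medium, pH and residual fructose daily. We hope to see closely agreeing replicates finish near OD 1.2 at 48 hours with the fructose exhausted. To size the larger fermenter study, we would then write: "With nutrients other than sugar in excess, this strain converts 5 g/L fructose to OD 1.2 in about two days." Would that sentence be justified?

I need three things for this sentence to hold: the measurements must be reliable, the growth must be attributable to fructose, and the other nutrients must really be in excess. Replication, medium blanks and the purity and anaerobiosis checks cover the first, and daily sampling is enough for "about two days".

An OD of 1.2 suggests roughly 0.4–0.5 g/L of dry cells, a plausible anaerobic yield from 5 g/L of sugar. Yeast extract and tryptone may contribute, so I would quote the yield as specific to YTF. The 28 mM fructose could give up to about 80 mM acetic acid, but the pH readings will expose serious acidification.

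I can find nothing that establishes excess, beyond the habit of calling this medium rich. Its 26 g/L of extract and digest should provide ample amino nitrogen. However, it is made with deionised water and has no added trace elements. This acetogen needs iron, nickel, cobalt, and tungsten or molybdenum, along with selenium, for the pathway that turns CO₂ and spare electrons into acetate and extra ATP. Here those elements arrive only incidentally, in unknown amounts. That pathway also depends on recapturing CO₂ released from fructose, and nitrogen ventilation removes it from a medium with no added bicarbonate.

Would the hoped-for result exclude either shortage? I don't think so. Cells short of metals or CO₂ could still exhaust the fructose while growing more slowly, making less biomass or diverting carbon to other products. Replicates would agree because they share the same medium and gas. Even an OD proportional to the sugar supplied would not settle it, since the yield per gram could be depressed throughout. Neither shortage is demonstrated, but either could make these figures misleading for a fermenter with different gassing or supplements.

The direct test is to supply what might be missing. An unchanged time course and final OD would support excess for these nutrients, while an improvement would give a better basis for sizing.

As planned, then, the trial would not justify the sentence. I would add a parallel triplicate with trace elements and CO₂ in the gas, matched for starting pH, and until that comparison is available write only: "In nitrogen-ventilated YTF flasks at 37 °C, cultures exhausted 5 g/L fructose and reached OD 1.2 in about two days."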